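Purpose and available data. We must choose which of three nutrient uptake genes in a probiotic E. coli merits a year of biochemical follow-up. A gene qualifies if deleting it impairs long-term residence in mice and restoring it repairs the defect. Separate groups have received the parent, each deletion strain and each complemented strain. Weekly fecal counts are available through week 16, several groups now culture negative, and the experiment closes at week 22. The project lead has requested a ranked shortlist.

**Basis for ranking.** We will rank genes on intestinal segment counts at necropsy. Ranking by time to negative feces could favor a gene that mainly affects shedding, or reject one whose complement matches the parent internally. Strains unseen in feces for a couple of months or more can persist at one to two orders of magnitude above the fecal limit.

**Animals.** All mice, including the culture-negative groups, will stay until week 22. This is the essential provision, since discarded animals cannot be sampled later.

**Sampling.** We will obtain feces immediately before necropsy, then collect proximal small intestinal, ileal, cecal and colonic contents separately, changing instruments between sites. Samples will be weighed, homogenized, diluted and plated on the selective medium used for feces.

**Calculation.** CFU/g will equal colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Each sample's detection limit will be the value for a single colony.

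**Verification.** We will match each animal's last fecal count to its segment counts and confirm colony identity where they conflict. Confirmed internal positives with negative feces will be recorded as carriage without detectable shedding. Wherever selection relies on a plasmid, we will test for its loss using a chromosomal marker. Wholly negative animals will be reported as having no strain detected at the stated sites and limits.

**Comparison.** For each segment, we will report loads and the proportion of positive mice, and compare strains with Kruskal–Wallis and Dunn's tests. Complementation will receive separate assessments for shedding duration, load and distribution. Nonsignificance alone will not count as full rescue.

**Decision.** Genes will rank highest when deletion clearly lowers carriage, overall or regionally, and complementation brings it near parental levels. Any fecal-negative group lacking necropsy data will leave its gene unranked. Because hidden carriage has been little studied, the shortlist will state how often, where and at what level we found it.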